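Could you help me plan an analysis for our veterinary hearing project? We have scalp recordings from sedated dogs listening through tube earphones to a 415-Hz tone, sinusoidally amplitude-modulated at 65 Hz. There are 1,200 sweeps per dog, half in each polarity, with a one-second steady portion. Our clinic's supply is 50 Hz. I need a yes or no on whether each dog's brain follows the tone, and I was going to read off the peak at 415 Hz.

Test 480 Hz too, and accept a response at either frequency. Your stimulus has components at 415 Hz and at 415 ± 65 Hz, and locking to any of them is following the tone. Although the sidebands are acoustically weaker, one can yield the only detectable response, so your plan could give a healthy dog a no. Leave out 350 Hz, the seventh harmonic of your supply.

For each dog, take the difference between the two polarity averages and compute the power spectrum of the steady second, with no padding. Express power at 415 and 480 Hz relative to the mean of 20 surrounding bins free of hum and other responses. With locally flat noise, these ratios follow F(2, 40), so splitting 0.05 between them gives a cutoff of 4.05. Say yes when either exceeds it.

Verify the rule on matching amounts of silence, and clamp the tube to check leakage. This advice rests on limited human evidence, so tally how many dogs actually need the sideband. When both frequencies fail, inspect noise and usable sweeps, and report "not detected" without diagnosing deafness.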